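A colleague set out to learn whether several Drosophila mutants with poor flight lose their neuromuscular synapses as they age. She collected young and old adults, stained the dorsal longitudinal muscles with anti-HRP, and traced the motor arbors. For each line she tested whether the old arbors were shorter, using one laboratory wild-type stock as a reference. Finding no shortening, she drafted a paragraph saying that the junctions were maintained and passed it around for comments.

Data like these arise because anti-HRP binds neuronal membrane regardless of the state of its synapses. A terminal can lose proteins on both sides of the junction while its branches remain or even extend. That combination is common in aging mutants that fly badly, so her test could miss every affected line. The conclusion should rest on the proportion of boutons retaining synaptic markers, obtained as follows.

1. Age each mutant beside its own genetic background, sampling at, for example, days 3 and 21 at 29°C. A background can itself gain length and lose bouton density, which an unrelated stock would not reveal.
2. Label HRP, presynaptic Synapsin and postsynaptic dPak together, with 48 hours in primary antibodies at 4°C.
3. Keep the imaged volume constant, because a larger volume contains more neurite. Use the same region of fiber D, collecting thirty 1 µm slices from its anterior surface at 63× with 2.5× zoom.
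4. Trace branches and mark boutons with the marker channels switched off. This keeps depleted boutons in the denominator.
5. Set each marker's threshold on young controls, leave it fixed, and calculate 100 × positive boutons / all boutons. These percentages are the main result.
6. Record density as 1,000 × boutons / length in µm. Include the counts, since an elongating arbor loses density without losing a bouton.
7. Test genotype-by-age interactions, allowing length to move either way.
8. Measure flight at both ages and compare it with the staining.

If markers fall further in a mutant than in its background, she has evidence of defective maintenance, even in an expanding arbor. Functional failure remains a separate claim, as markers can decline without a clear flight defect. The evidence for this pattern comes from small samples and single alleles, so she should begin with a pilot to learn the direction and size of the changes in her stocks.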